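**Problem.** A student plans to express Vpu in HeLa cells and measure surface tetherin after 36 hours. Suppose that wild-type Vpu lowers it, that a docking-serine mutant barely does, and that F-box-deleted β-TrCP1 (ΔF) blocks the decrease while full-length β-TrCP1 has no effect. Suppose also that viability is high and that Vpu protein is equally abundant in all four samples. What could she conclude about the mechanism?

**Discussion.** Poor expression is the first explanation to consider for an inactive mutant, but equal Vpu abundance disposes of it.

Next, ask how many different things have been perturbed. Two reagents count as independent evidence only if they can mislead in different ways. When one alters a recognition sequence and the other occupies it, they have a common weakness: either may keep out proteins besides the intended one.

The serine substitutions and ΔF stand in just this relation on Vpu. Reading them as mutual confirmation would overstate the case for the ligase and close off the search for other binders. The full-length control leaves the difficulty intact, because its occupancy of the motif is unknown.

**Answer.** She could conclude that downregulation needs an intact motif and is blocked by a fragment that binds it. Whether it needs the ligase is disputed among laboratories and must be checked in her cells. Knockdown may not decide the matter, since Vpu's antagonism of tetherin can persist after siRNA against both paralogs, whereas knockout can eliminate nearly all of the motif's contribution.

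She should delete β-TrCP1 and β-TrCP2 together and express each result relative to the same cells without Vpu. The serine mutant must be included, because leftover activity may have nothing to do with the motif. Ligase dependence follows if wild-type activity sinks to the mutant's level and is restored by reintroducing the receptor.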